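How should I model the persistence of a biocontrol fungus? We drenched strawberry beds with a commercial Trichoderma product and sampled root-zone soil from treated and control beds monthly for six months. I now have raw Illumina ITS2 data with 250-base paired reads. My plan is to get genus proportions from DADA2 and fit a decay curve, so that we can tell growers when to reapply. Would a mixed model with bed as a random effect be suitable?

Best answer: Your proportions will come only from read pairs that survive filtering and merging. Trichoderma forward reads can deteriorate sharply around base 125 and fail those steps, so a thriving inoculant could appear absent. A mixed model is reasonable, but it cannot restore discarded reads.

Strip primers and read-through, then quality-trim all samples using paired-end Trimmomatic with SLIDINGWINDOW:5:20. Pass the pairs with both mates remaining to DADA2, leaving truncLen=0. Support for this comes from few sample types, so compare Trichoderma counts and raw-to-merged retention with and without trimming, and confirm that long amplicons still merge. Then fit your curve.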